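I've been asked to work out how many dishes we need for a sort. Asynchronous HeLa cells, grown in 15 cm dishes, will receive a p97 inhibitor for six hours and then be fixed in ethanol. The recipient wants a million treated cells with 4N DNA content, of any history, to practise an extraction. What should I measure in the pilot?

A DNA histogram comes to mind, though it shows only where cells are at one instant. Numbers in a compartment can stay constant while movement in and out collapses. That may well happen here, since six hours of p97 inhibition appears to stall all phases behind a normal profile. To claim that cells were advancing, I would have to label them with EdU first and follow their DNA content.

But the error needs an inference about speed, and I am making none. A cell stuck at 4N for six hours fills this order as well as one that has just arrived.

I'll treat one dish, count the cells recovered after fixation, and run an ordinary DNA stain with doublets excluded. Multiplying that count by the 4N fraction and our usual sort recovery gives the yield per dish.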